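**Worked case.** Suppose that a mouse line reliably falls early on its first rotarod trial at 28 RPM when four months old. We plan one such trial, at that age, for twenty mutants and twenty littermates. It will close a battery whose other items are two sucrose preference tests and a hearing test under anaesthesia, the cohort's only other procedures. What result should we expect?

A test placed last invites a question about history, since a challenge already encountered often has less effect, probably through adaptation. Cells under constant mild stress, for example, can show normal stress markers, possibly because feedback quiets them. On the rotarod, a few earlier sessions, even on another protocol, may let mutants catch up, leaving a null result ambiguous.

Such compensation requires an opportunity to practise. Drinking sweetened water and lying anaesthetised provide none, and with a single trial there is no earlier run to learn from. These mice will be naive to the rod.

Expect the line's usual deficit, with mutants falling sooner than littermates. Keep the battery in its planned order, run the trial at 28 RPM, and compare latencies in the ordinary way.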